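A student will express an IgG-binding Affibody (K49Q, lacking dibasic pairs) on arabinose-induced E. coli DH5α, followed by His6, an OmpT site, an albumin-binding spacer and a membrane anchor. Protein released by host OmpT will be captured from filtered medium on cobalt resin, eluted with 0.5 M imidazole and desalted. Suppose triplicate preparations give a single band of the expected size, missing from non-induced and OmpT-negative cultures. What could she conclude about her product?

She could conclude that the cells reproducibly make the fusion and that OmpT releases a soluble, His-tagged Affibody of the expected size, which she recovers pure to the sensitivity of her gel stain. It is very likely to be folded and able to bind IgG, although she has not yet measured that activity.

The controls establish where the band comes from. Its absence without arabinose ties it to the induced construct, and its absence without OmpT shows that release depends on that protease, as opposed to lysis or nonspecific shedding. Retention on cobalt indicates that it carries the His6 tag, as expected for cleavage between the tag and the albumin-binding spacer.

Could OmpT also have cut within the Affibody and spoiled it? The enzyme strongly prefers to cut between two basic residues, and the K49Q variant has no such pairs. A compactly folded helical bundle is also a much poorer substrate than an exposed linker. Moreover, the tag lies at the Affibody's C-terminal end, so a cut within the binding helices would leave a noticeably shorter tagged fragment of a protein that is only roughly 8 kDa to begin with. A single band of the right size in all three preparations argues against this. The gel could miss the loss of a few N-terminal residues, but those lie outside the IgG-binding surface on the first two helices.

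The purification gives no reason to expect damage either. Cobalt capture and elution in buffered 0.5 M imidazole are mild, routine treatments, and desalting removes the imidazole. Affibodies of this kind have no disulfides or cofactors to lose, and they refold readily even after much harsher handling.

She can therefore report that display followed by OmpT release yields purified, apparently full-length Affibody directly from the medium without cell disruption, and take it forward into her IgG-binding experiments.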